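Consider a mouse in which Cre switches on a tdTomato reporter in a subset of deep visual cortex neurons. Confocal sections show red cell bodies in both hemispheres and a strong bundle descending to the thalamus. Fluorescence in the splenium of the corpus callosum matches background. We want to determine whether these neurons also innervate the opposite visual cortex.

Let each axon contribute brightness b, and let T be the detection threshold. Roughly, n overlapping axons are visible when nb > T.

Seeing the thalamic bundle establishes only b > T/n. Seeing a solitary axon requires b > T. Thus a visible bundle cannot validate an empty splenium, and adding mice changes neither inequality.

It follows that we must raise b. Use a strong Cre-dependent label in another color, such as 200 nL of AAV2-CAG-Flex-ArchT-GFP expressed for three to four weeks.

Next, target signal equals local plus incoming signal. Injecting one hemisphere removes the local term, provided green somata are reporter-positive and restricted to the intended side and layer.

Only infected neurons contribute, so include large injections and several source areas. Because an axon crosses once but can branch widely, search the mirror-image cortex serially, along with the splenium.

Attributable green branches establish the projection. Finding none supports only "not detected at these sites and injection sizes." This model is simplified and direct evidence is limited, so compare both colors in your own sections.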